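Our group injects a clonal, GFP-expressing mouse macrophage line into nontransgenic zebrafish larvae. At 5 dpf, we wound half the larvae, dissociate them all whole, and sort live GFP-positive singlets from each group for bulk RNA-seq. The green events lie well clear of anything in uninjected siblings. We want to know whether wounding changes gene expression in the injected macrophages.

Use the ordinary GFP gate and compare the groups as planned.

Each collected cell contributes RNA, so measured expression is (1 − f)M + fC, where M is macrophage expression, C is other cells' expression and f is their RNA share.

In mpeg1.1:GFP larvae, metaphocytes, neutrophils, and dendritic-like and NK-like cells make GFP too. Gating then leaves f above zero, and identity needs separate evidence.

Here the hosts carry no transgene, so only the injected clone makes GFP. With autofluorescence and doublets excluded, f approaches zero and the measurement reduces to M.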